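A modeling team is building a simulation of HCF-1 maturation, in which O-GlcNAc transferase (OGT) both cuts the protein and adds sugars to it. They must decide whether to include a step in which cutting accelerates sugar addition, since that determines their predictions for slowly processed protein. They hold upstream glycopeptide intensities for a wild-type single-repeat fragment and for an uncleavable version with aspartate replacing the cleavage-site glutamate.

Let G be glycosylated signal divided by total signal for one peptide. Schematically, G(wild type) − G(aspartate) = cleavage effect + mutation effect. The last term cannot be assumed zero, because the substituted site binds OGT more tightly and probably traps it. Fitting this difference could invent an acceleration step.

Remove that term by disrupting docking instead: mutate repeat threonines 17, 19, 21 and 22 to alanine. Confirm with a repeat deletion. If both are uncut yet retain wild-type G across replicates, omit the step. A shared decrease could reflect either cleavage or recruitment.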